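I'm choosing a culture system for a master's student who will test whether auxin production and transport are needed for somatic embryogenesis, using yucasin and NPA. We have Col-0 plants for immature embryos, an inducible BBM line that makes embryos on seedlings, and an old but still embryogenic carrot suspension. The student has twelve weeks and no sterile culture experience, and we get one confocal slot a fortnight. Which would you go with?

I'd go with the inducible BBM line. Sowing sterilised seed is easy to learn, embryos appear in about two weeks, and scoring needs only a stereomicroscope.

1. Use weeks 1 to 3 to learn sterile technique and confirm induction, typically with 10 µM dexamethasone if it is BBM-GR. Check now that you have enough good seed, since bulking would take most of the project.
2. In weeks 4 to 6, try yucasin at 25, 50 and 100 µM and NPA at 1, 5 and 20 µM. Match the DMSO throughout, and include uninduced seedlings at each dose to reveal general growth inhibition.
3. In weeks 7 to 10, run three overlapping, independent repeats at the chosen doses, with about 50 seedlings per treatment across several plates. Score embryo frequency and shape separately, as NPA may mainly disturb patterning.
4. Keep the last fortnight for writing, and use the confocal slots along the way for representative samples.

The conclusions will apply to BBM-induced embryogenesis. Col-0 immature embryos are better if your question is specifically about 2,4-D induction, provided plants are already flowering and someone experienced can dissect. Give those embryos a day on induction medium before yucasin, which can kill them straight after dissection. Carrot is a useful fallback for studying embryo stages under NPA, but old suspensions can be erratic and are easily contaminated by a beginner.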